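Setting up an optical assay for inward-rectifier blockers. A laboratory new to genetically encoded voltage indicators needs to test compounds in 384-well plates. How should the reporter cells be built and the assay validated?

Build a clonal HEK293 line with a constitutive voltage sensor and a doxycycline-inducible copy of the target channel. The channel holds cells near the potassium equilibrium potential, so blockers depolarise them and dim the sensor. ASAP3 is a reasonable default, but Kir2.1 shrinks and shifts its response, probably by binding it. For that target, try the largely resistant rEstus2s-A79W. ArcLight is another option, since speed hardly matters here.

Introduce the sensor and a red reference protein first, by lentivirus or piggyBac, and keep that line for counterscreening. Then add the channel and choose among 10 to 20 clones by blocker response and membrane localisation. Patch the finalists to confirm barium-sensitive current and a resting potential near -80 mV, and bank early passages. Whichever sensor you use, compare its clamped fluorescence-voltage curves with and without induction, and calibrate at your working induction level.

Seed about 10,000 cells per well in coated, black, clear-bottom plates and induce for 24 hours. In HEPES-buffered saline with 4 mM potassium, read before and 10 to 30 minutes after dosing, keeping DMSO at or below 0.3%.

Validate with a potassium series, then concentration-response curves for barium and, for Kir2.1, ML133. Omit sulfate and phosphate, which precipitate barium. Aim for Z' above 0.5 between vehicle and full block on three separate days.

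Voltage changes little until most channels are blocked, so use the lowest induction that gives a reliable window. If sensitivity remains poor, use thallium flux. Counterscreen hits in the channel-free line to catch fluorescence and pH artefacts, and establish potency by patch clamp.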